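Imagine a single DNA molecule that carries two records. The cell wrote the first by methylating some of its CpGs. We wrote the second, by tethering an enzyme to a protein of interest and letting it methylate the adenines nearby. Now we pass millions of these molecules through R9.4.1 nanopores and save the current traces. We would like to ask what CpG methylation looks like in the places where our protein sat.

You might reach for Megalodon's all-context model, because it prints an answer for both marks. Remember, though, that a pore senses several bases at once. A methylated adenine disturbs the current at a neighbouring CpG, plausibly in ways that the neural network never learned. Its CpG calls, normally good, become poor exactly where your protein was.

Surprisingly, a hidden Markov model copes without even being told that 6mA exists. So give each mark its own analysis. Let Nanopolish or nanoHiMe read the CpGs. A log-likelihood ratio of at least 1.5 means methylated, one of −1.5 or lower means unmethylated, and anything between is set aside. Next, have nanoHiMe score 6mA in stretches of about fifty bases, choosing the cutoff against your IgG control. Finally, pair the results by read and position.

This guidance comes from nanoHiMe's own authors, and it tells us nothing about newer pores or callers. Check yours against bisulfite data, looking at labelled domains separately, because the rest of the genome can drown out their errors.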